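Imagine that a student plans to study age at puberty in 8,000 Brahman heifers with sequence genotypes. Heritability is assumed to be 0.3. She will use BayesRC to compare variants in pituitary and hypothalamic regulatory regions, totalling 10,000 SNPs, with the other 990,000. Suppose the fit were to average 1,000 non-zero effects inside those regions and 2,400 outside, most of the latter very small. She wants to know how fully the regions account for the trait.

Question 1. How should she summarise the fit, and would it show that most causal variants lie outside her regions?

She should tabulate mean counts for each class and mixture component, then divide each class's non-zero count by its size. The rates would be 1,000/10,000, or 10%, inside and 2,400/990,000, or about 0.24%, outside. That points to enrichment of roughly fortyfold, which may be an underestimate.

It would not show that most causal variants are outside. For simulated cattle traits with heritabilities of 0.1 to 0.3, BayesRC can give much the same split when the small class contains all of them. Nor would a believable total of 3,400 help, because the total can be about right while the allocation is wrong.

Question 2. What must she do before interpreting the 2,400?

She must find out how many outside effects would appear if her regions held everything. Using the same 8,000 heifers' genotypes, she picks causal variants only from the 10,000 annotated SNPs, assigns effects, sums them into genetic values and adds enough noise to give a heritability of 0.3. She makes several such traits, covering plausible numbers and sizes of effects, because misplacement varies greatly between traits. She then fits each with her original settings and tabulates it in the same way.

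Afterwards she repeats the exercise with rising proportions of causal variants outside, for example one tenth, one third and two thirds.

Question 3. What should she conclude from the comparison?

She should report all the scenarios that reproduce her counts, since real and misplaced effects can occur together. If traits confined to her regions give around 2,400 outside effects, she should state that the counts cannot tell whether the regions are complete. If those traits give only a few hundred, she should treat her excess as possible real signal beyond the regions.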